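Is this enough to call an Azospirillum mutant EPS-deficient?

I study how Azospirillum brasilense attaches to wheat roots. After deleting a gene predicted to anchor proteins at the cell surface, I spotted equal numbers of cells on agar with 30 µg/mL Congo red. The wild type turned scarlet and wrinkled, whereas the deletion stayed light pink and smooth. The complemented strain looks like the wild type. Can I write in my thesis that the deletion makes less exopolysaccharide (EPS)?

For now, you can describe the spots, but their cause is open. Congo red is toxic, and ordinary staining doses can hold back a mutant with an altered envelope. Sparse growth then looks pale even when each cell makes its usual EPS. Equal starting numbers do not prevent this, and complementation brings back dye tolerance along with everything else.

Begin by repeating the spots beside a dye-free plate of the same medium, adding a known EPS-deficient strain. Judge thickness apart from color. Thinning only on dye points toward toxicity.

Next comes the most important measurement, because even a full-looking spot may have lost most of its founders. Spread tenfold dilutions of every strain on 1.5% agar with and without your usual Congo red, using three replicates. Divide CFU/mL on dye by CFU/mL on plain agar to get plating efficiency. Then divide the wild type's efficiency by the deletion's to get fold sensitivity.

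Alongside this, examine EPS on two separate sets of 0.5% agar plates, one with 50 µg/mL calcofluor white and one with 20 µg/mL trypan blue. These are Myxococcus starting conditions, so keep your normal medium and temperature and validate them. You need similar growth across strains and little staining of the negative control. Use less dye if growth suffers.

Should the deletion prove sensitive, probe its outer membrane with several antibiotics, always against the wild type. Extra susceptibility to bulky or hydrophobic drugs such as vancomycin and rifampin, but not to a small one such as ampicillin, suggests leakiness.

Write "reduced EPS" if several stains are weaker at comparable growth. Write "Congo red sensitive, with no detectable EPS defect" if survival falls and the other stains match the wild type. The two defects can coexist, and these qualitative stains may overlook small differences. Evidence for the artifact is narrow, so it may not apply to your strain. Unchanged growth and plating efficiency would make it unlikely.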